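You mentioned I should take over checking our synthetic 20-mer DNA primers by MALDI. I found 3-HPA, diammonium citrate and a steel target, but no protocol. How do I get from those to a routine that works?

Make 3-HPA at 50 mg/mL in 50:50 acetonitrile and water, and diammonium citrate at 50 mg/mL in water, then mix them 9:1. The citrate suppresses sodium and potassium adducts. Use ultrapure water and plastic tubes, and make the mixture fresh until the routine is working.

Dilute each primer to about 10 µM in water. Spot 0.5 to 1 µL of matrix on the clean steel target, let it dry at room temperature, then add the same volume of primer and dry again. Prepare duplicates, a matrix blank and a primer you already trust.

Use linear positive mode with delayed extraction over roughly m/z 2,000 to 10,000. Negative mode also works and is worth comparing once. A 20-mer should appear near 6,100, often with a doubly charged peak at half that. Calibrate on neighbouring spots with known oligos bracketing your mass, such as a 15-mer and a 30-mer. Sum 300 to 500 shots just above threshold. Expect to need more laser energy than for peptides, and search the crystalline rim, because 3-HPA gives patchy signal.

Compare the result with the supplier's average mass, adding 1 Da in positive mode. Agreement within about 3 Da is a reasonable starting limit, since the smallest base substitution shifts the mass by 9 Da. Peaks about 290 to 330 Da lower suggest a missing nucleotide, while losses of 135 or 151 usually mean base loss, so reduce the laser energy.

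Salt is the usual reason for failure, giving weak signal and extra peaks 22 or 38 Da higher. Treat the sample with ammonium-form cation exchange beads, or use a C18 tip with triethylammonium acetate for heavily buffered stocks. If patchiness hampers automated runs, try 6-aza-2-thiothymine with citrate.

Record expected mass, observed mass and notable impurities for each primer. A match supports the right composition, but does not establish base order or exact purity.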